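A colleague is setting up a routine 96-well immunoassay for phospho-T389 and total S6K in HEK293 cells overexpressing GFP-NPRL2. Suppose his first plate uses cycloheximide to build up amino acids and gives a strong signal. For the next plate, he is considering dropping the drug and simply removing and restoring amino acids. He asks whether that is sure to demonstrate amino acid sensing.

Using cycloheximide to raise amino acids also halts the replacement of all short-lived proteins, whatever instrument reads the result. His tagged NPRL2, a subunit of an mTORC1 inhibitor, can disappear quickly, though its part in the signal is unproven. The first plate therefore cannot establish sensing.

No, the new plan is not guaranteed. It removes the drug's confounding effects, but his cells may need different timing. It is still the first thing to try. He should starve for 50 minutes, refeed for 10, and compare the phospho-to-total ratio against wells left starved.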